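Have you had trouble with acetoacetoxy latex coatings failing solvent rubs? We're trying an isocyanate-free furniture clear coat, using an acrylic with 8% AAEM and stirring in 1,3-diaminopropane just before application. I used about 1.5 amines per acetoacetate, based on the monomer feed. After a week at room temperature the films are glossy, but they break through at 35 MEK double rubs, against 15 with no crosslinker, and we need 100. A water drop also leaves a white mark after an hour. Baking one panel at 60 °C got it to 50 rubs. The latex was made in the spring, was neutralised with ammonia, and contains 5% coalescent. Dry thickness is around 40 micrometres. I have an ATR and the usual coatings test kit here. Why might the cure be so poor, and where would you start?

Poor rubs are a familiar problem with this chemistry, and my best bet is too much amine for the acetoacetate you have left. At 1.5 equivalents, much of the diamine attaches at only one end, and the leftover amine and its salts attract water, which fits the white mark. With 1,3-diaminopropane, the free end may also close onto its own enamine, forming a six-membered aminal that uses up acetoacetate without crosslinking, though how much this happens in an air-dried latex is uncertain. The modest gain on baking suggests slow cure is only part of it.

I'd start with a ladder of 0, 0.4, 0.6, 0.8 and 1.0 amines per nominal acetoacetate. If your 8% is by weight of polymer, 1.0 is about 1.4 g of diamine per 100 g of polymer solids. Dilute it to 10 to 20% in water, add it slowly with stirring, and apply at a fixed time after mixing. Include hexamethylenediamine at 0.8 as a control, since it is too long to favour that ring, and switch if it does clearly better. Test rubs and water spotting after a week, with duplicates baked overnight at 60 °C for an early indication.

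The results should separate these causes:

- If performance peaks around 0.8 to 1.0, it was mainly overdosing, and you can simply use that level.
- A low peak around 0.4 to 0.6 suggests the acetoacetate has hydrolysed since spring, which makes the overdose worse. Compare with fresh latex, and store it cool. On ATR, weak enamine bands near 1650 and 1605 cm⁻¹ relative to fresh material support this, though ammonia also forms an enamine, so the bands don't prove crosslinking.
- If baked panels are much better throughout, suspect retained coalescent or slow cure. Use the least coalescent that gives a sound film, or a faster evaporating one.
- If films swell and crumble in MEK, with results worsening as the mix stands, the particles may be crosslinking before they merge. Apply sooner or try a polyether diamine of about 230 molecular weight.

Should fresh latex at the best ratio still miss 100, raise the AAEM to 12 to 15% and try a polyether triamine. Persistent whitening after the rubs improve points to surfactant, so reduce it or switch to a polymerisable one.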